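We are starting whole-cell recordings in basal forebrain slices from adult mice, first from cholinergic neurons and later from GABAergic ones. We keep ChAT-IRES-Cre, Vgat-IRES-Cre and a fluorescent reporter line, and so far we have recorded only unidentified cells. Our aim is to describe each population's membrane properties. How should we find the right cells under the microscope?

For cholinergic cells, breed ChAT-IRES-Cre to your reporter. This usually matches adult viral labeling for specificity. Results differ among labs and animals, so confirm with either approach that at least 95% of fluorescent cells in your recording area stain for ChAT.

For GABAergic cells, choose virus. A cross preserves developmental Cre activity, and a Vgat cross can light up most cholinergic neurons here too. Deliver about 30 nl of Cre-dependent fluorophore AAV to adults, allow four weeks before patching, and verify the label by Vgat in situ hybridization.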